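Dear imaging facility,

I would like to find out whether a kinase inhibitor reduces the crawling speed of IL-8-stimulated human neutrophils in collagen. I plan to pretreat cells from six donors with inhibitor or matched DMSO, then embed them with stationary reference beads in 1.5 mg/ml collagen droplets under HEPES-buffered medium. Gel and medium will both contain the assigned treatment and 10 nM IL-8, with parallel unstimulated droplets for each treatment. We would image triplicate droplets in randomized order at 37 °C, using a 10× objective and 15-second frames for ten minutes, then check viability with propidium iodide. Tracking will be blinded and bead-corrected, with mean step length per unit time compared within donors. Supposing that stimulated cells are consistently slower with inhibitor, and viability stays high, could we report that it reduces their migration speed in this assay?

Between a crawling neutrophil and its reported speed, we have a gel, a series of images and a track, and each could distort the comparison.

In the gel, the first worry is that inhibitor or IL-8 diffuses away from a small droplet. The medium contains both, which guards against washout. Equal added concentrations need not mean equal free concentrations, though. If collagen binds some IL-8, or cells consume it, a weak gradient could remain and draw cells slightly outward. Would that matter here? It would if we were measuring chemotaxis and subtracting these droplets as a gradient-free control, since we could subtract part of the real response. It could also matter if the treatments had different gels or IL-8 doses. But our readout is step length regardless of direction, and both treatments share the same collagen and 10 nM IL-8.

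In the images, a cell moving at roughly 10 µm per minute travels about 2.5 µm per frame, which is measurable at 10× and short enough for reliable linking. Position jitter inflates slow tracks most, so it would tend to shrink a real difference. The beads correct for gel drift, and both groups share the same frame interval.

In the tracks, blinding limits selection bias, randomized order keeps cell ageing from favouring one treatment, and high viability makes dead cells an unlikely explanation. We should go ahead as planned. Consistent slowing within the six donors would support reporting that the inhibitor reduces the migration speed of IL-8-stimulated neutrophils in this assay.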